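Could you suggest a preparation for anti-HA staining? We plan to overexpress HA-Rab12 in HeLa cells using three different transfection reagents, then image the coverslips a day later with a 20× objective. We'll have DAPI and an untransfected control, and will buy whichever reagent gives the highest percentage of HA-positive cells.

You'll be staining an abundant protein that moves on and off membranes. Fixative holds the free molecules along with the attached ones, and their glow can conceal where the attached ones sit. Overexpressed Rab12 can thus lose its Golgi pattern in cytosolic haze, whichever end is tagged, which is why people extract with cold digitonin before fixing. Experience varies between labs, so your own images will tell you how hazy it is.

That only misleads, however, when the question is where the protein lies. You are counting cells that contain it, and a diffuse cell is just as positive as one with a crisp Golgi.

Fix directly in 4% paraformaldehyde for 15 minutes, wash with PBS, block for 30 minutes with 0.1% Triton X-100 present, and stain. Set one threshold from the untransfected coverslip, and divide positive cells by nuclei.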